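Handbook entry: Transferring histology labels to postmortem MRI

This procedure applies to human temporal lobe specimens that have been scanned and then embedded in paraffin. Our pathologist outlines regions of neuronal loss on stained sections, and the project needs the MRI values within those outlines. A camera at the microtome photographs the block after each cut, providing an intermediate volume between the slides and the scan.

Most people first photograph the block face-on, but translucent wax reveals buried anatomy, which misleads registration. Exact Brewster illumination isolates the surface, yet mostly shows knife marks. Settle the lighting before cutting the series.

1. Place a broad lamp and the camera on opposite sides, about 57° from the face normal, with a polarizer passing s-polarized light. This selects the surface reflection.
2. Expose gray and white matter, then raise only the lamp a few degrees and aim it at the block. Keep the polarizer. This step recovers the contrast that registration needs.
3. Compare several offsets on that face, since none is established as universal. Keep the clearest anatomy with negligible buried tissue. Tolerate some stripes, because erasing them optically brings depth contamination back.
4. Lock the lamp and identify tissues anatomically, since gray and white matter can exchange brightness order.
5. Use a telecentric lens and an affine correction from a grid in the cutting plane to undo foreshortening.
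6. Align and destripe the frames, register MRI to the stack in 3D, and match slides in 2D. Inspect small regions before transferring labels, because they align less reliably.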